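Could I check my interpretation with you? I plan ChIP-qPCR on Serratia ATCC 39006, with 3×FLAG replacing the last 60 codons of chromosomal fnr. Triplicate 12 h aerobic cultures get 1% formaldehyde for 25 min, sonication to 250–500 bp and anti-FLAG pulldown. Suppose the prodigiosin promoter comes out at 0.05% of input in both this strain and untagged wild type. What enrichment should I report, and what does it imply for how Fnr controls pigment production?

You'd report about 1-fold, meaning no enrichment over the untagged control, but it tells you nothing about how Fnr controls pigment.

My first thought is whether the tagged protein still works. A small tag added to the end is often tolerated, but yours replaces 60 residues. Fnr is about 250 residues long, and its DNA-binding helix-turn-helix lies within that final stretch. So you'd be removing the part that recognises promoters, and I'd expect background recovery even at a true target. The strain is effectively an fnr mutant.

I'd rebuild it with the whole coding sequence and a linker before the FLAG, then check for full-length protein by western blot and for wild-type pigment and anaerobic growth. Fnr also needs its oxygen-sensitive iron-sulfur cluster to dimerise and bind, so I'd include anaerobic cultures, since a dense shaken flask may or may not be oxygen-limited enough. Add a known type of Fnr target as a positive control. If that enriches and the prodigiosin promoter doesn't, you can start arguing for indirect regulation.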